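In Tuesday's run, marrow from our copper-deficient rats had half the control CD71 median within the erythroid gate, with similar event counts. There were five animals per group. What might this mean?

One possibility is a shift toward more mature cells within your erythroid gate. CD71 normally falls during maturation, so more late erythroblasts, reticulocytes or contaminating red cells can halve the median without any change at a given stage. Similar event counts don't exclude this, especially if you acquired to a fixed number.

The other main possibility is less surface receptor per cell. Copper deficiency impairs iron export through ceruloplasmin and hephaestin, but iron-starved erythroblasts should raise CD71. A real fall would fit better with impaired mitochondrial iron use or reduced proliferation. Erythroblasts that make too little heme and accumulate iron can have lower CD71 even while maturation lags, though whether this applies in your rats is uncertain. Staining differences are also worth considering if the groups were processed separately or at different cell concentrations.

Start with Tuesday's files. Plot CD71 against forward scatter for each rat, and compare medians within matched size gates, treating each animal as one replicate. Changed proportions with stationary peaks suggest composition, whereas a shift in every size gate suggests regulation or staining. Check whether the effect follows run order.

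Next time, interleave the groups, stain equal cell numbers, add viability and DNA dyes to isolate live nucleated cells, and count cells per femur. Collect blood counts with reticulocytes, serum iron and ceruloplasmin activity. Before calling the cells more or less mature, do a blinded marrow differential based on cell size and nuclear condensation, with a Perls stain for iron accumulation. Adding CD49d wouldn't settle it, since the same disturbance may lower both markers.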